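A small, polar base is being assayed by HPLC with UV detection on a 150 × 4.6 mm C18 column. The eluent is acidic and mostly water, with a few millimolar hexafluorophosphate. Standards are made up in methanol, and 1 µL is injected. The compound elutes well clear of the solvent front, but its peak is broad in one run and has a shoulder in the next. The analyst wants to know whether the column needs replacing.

Check the salt concentration and sample solvent before replacing anything. The base is retained with the help of hexafluorophosphate, a chaotropic counterion. When that ion is dilute, even a methanol injection below 0.1% of the void volume can produce distorted, changing peaks, so the usual volume rules give false reassurance. The salt-free plug may upset the local counterion equilibrium, although the cause is unsettled.

The first two steps matter most.

1. Raise ammonium hexafluorophosphate to 20 mM in the aqueous component. Start with 0.1% formic acid throughout, 5% acetonitrile and 25 °C.
2. Prepare standards and samples in mobile phase wherever possible, especially for larger injections.
3. If you must keep both low salt and methanol, reduce the injection to 0.5 µL.
4. If retention becomes too long, raise the organic content or temperature before reducing salt. Calculate k = (tR − t0)/t0, where tR is retention time and t0 is void time. Log k falls roughly linearly with organic fraction. To predict retention at salt concentration C, fit k = a + b ln C within 5–40 mM, remembering that adequate retention does not guarantee stable shape.
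5. Overlay about six injections at the real solvent, volume and highest concentration. Examine shoulders, widths and tailing as well as areas.
6. If shapes still vary, inject equal loads in your solvent and in mobile phase, then vary volume at constant mass. Distortion that follows solvent or volume implicates the plug, while distortion that persists suggests checking for overload.
7. Compare UV spectra before calling an extra peak an impurity, because one base can give two peaks.

The evidence is narrow, resting on nicotine and one C18 brand, and the salt level between 5 and 20 mM at which shapes stabilize is unknown. Let your own overlay decide. If the assay moves to mass spectrometry, avoid hexafluorophosphate and consider HILIC with ammonium formate.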